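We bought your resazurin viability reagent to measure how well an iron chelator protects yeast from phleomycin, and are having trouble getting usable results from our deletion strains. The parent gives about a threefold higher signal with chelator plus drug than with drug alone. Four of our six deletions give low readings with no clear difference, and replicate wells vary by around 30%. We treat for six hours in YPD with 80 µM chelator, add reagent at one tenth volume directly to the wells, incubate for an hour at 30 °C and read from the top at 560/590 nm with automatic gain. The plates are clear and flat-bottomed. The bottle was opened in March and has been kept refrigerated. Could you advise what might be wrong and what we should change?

The likeliest problem is that your four deletions have too few surviving cells to read above background, as many deletion strains grow slowly or are hypersensitive to phleomycin. The parent's response suggests the reagent is working. We would change the following, in order:

- Match the starting density, using log-phase cells at about OD600 0.1, and run a twofold phleomycin series to find a dose leaving 30 to 50% of each strain's untreated signal.
- Reduce background by pelleting the cells and resuspending in PBS with 2% glucose before adding reagent, since YPD fluoresces and can reduce the dye. Read at one, two and four hours, using a time when the signal is still rising linearly.
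- Resuspend thoroughly before dispensing and reading, as settling yeast causes scatter. Use black plates and fill the outer wells with water.
- Fix the gain so that untreated parent reads about 80% of maximum, making plates comparable.

To find the cause quickly, run one plate with each strain untreated, with chelator alone, with drug alone and with both, plus cell-free blanks. Low signal only with drug indicates hypersensitivity, while low signal with chelator alone suggests iron starvation, so try 20 to 40 µM. If untreated cells grow well but read low, the deletion probably affects dye reduction, as respiratory defects can. In that case, use colony counts, which are also worth doing to confirm the parent's protection.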